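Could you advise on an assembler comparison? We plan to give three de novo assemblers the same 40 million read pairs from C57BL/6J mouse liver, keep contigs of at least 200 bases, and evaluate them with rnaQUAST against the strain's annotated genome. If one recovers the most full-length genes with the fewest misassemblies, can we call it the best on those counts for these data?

Unequal sequencing depth is the usual objection, but your assemblers all receive identical reads.

You are relying on one evaluator, which can make a verdict look firm because its preferences are never varied. That becomes dangerous when an indirect score substitutes for the qualities you care about. Without a genome, RSEM-EVAL can reward complete but bloated assemblies while TransRate favours lean, fragmented ones. Labs differ on how much they conflict, so in that setting you would check both.

You, however, have an excellent annotation of the very strain being sequenced. Gene recovery and misassemblies are measured directly and separately, and they are all that you claim. Run rnaQUAST as planned, report both counts, and draw your conclusion.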